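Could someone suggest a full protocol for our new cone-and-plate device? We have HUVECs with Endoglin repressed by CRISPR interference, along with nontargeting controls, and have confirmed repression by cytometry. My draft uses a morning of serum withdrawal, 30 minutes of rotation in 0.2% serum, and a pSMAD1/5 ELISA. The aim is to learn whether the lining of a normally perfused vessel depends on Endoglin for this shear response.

Build the experiment around unstarved cells in 20% serum, and add a 24-hour harvest. However you generate shear, the medium supplies the ligands. BMP9 concentration is approximately the serum fraction times 0.5–15 ng/mL, giving 1–30 pg/mL in your draft and 100–3,000 pg/mL at 20%. ALK1 is half-maximally activated near 50 pg/mL, so your draft would exaggerate the need for Endoglin's help in capturing ligand.

1. Bring both populations to confluence in M199 containing 20% fetal calf serum, endothelial growth supplement and heparin. Check your serum lot by testing whether added BMP9 still increases pSMAD1/5.
2. Use that medium throughout the main runs, including in stationary dishes.
3. Set the cone for 1 or 30 dyn/cm². Approach long high-shear runs through one hour at 2.5, then 30 minutes each at 5, 10 and 20 dyn/cm². Guard against evaporation.
4. Lyse separate dishes after 30 minutes and 24 hours.
5. Deprive extra dishes of serum and supplement for four hours, then shear them for 30 minutes in 0.2% serum. Restore BMP9 in some, since serum withdrawal removes many other things too.
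6. Include long runs in medium pretreated for 30 minutes with 50 ng/mL ALK1-Fc. Trapping BMP9/10 should eliminate any excess signal.
7. Verify adaptation at 24 hours. High-shear controls should align and have more KLF2 and less pSMAD1/5 than low-shear controls.
8. Compare repressed and control cells within each condition, backing up the ELISA with ID3 and EDN1 transcripts.

Expect Endoglin loss to weaken the starved response, make little early difference in rich medium, and increase the late signal at both shear levels. The support is a small body of HUVEC knockdown work without confirmation in vessels, so replicate it with your guides. Only a deficit that persists in rich medium supports a physiological requirement.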